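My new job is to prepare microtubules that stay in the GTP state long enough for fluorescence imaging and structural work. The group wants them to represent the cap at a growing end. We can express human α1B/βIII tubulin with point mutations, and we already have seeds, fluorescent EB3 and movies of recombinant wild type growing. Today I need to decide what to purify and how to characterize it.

My instinct is αE254Q, the gentlest catalytic substitution. Yet retaining GTP, resisting catastrophe and binding EB3 evenly do not make it faithful. Alone, it elongates and nucleates too quickly, curves, and gives only half the best mimic's lattice expansion. Pure αE254N is slow and binds EB3 patchily. A lattice probably amplifies any small defect repeated in every subunit, so I should interrupt the repetition by purifying and mixing both.

I will begin with 2 µM Q, 8 µM N and 1 mM GTP. Holding total tubulin constant, I will sample 5–30% Q on seeds with about 40 nM EB3, alongside both pure mutants and wild type. A saturating exponential fitted to plus-end speed against Q fraction will locate the wild-type match, which must also give straight, evenly decorated microtubules.

Because I tuned speed, I need separate evidence from nucleation, persistence length and protofilament counts. Mass spectrometry of pellets will confirm what was incorporated. For geometry I will omit EB3, which alters the lattice, and describe the results as those of a mimic.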